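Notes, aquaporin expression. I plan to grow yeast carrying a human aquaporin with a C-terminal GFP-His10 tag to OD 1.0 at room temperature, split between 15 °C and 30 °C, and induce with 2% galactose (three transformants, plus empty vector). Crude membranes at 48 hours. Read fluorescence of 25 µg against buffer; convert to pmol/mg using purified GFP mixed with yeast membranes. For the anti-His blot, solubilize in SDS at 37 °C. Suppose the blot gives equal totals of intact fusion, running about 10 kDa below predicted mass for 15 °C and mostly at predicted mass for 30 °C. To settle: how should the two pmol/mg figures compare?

I need to follow the fusion from ribosome to readout, because my two assays may not count the same molecules. Once it is made, its GFP can fold and mature, or it can remain dark, as often happens when the attached membrane protein misfolds and aggregates. Some fusion may also be degraded or clipped. During fractionation, free GFP mostly leaves with the soluble material, and large aggregates may leave with the debris. Those losses affect both assays alike, however, since I use the same membranes. Misfolded fusion that stays in the endoplasmic reticulum or co-sediments with it remains in my sample.

The assays part ways at detection. Anti-His sees both folded and misfolded fusion, whereas fluorescence requires folded, mature GFP. My standard corrects for the optical effects of membranes, but it assumes that every molecule fluoresces. Dark protein therefore drops out of the final number.

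Is there enough dark protein to matter? The mobility tells me. Folded GFP survives SDS at 37 °C and stays compact, making a fusion run roughly 10 kDa below its predicted mass. With unfolded GFP, it runs near the predicted mass. Clipping could also give a faster band, but the fusion here is intact. So the 15 °C material has folded GFP, while most of the 30 °C material does not.

Could background hide that difference? A buffer blank leaves membrane autofluorescence in both readings, which would compress the ratio at low expression. I can subtract it using the empty-vector membranes.

I expect the 15 °C figure to be substantially higher, probably severalfold, despite equal blot totals. As a rough illustration, if a fifth of the 30 °C fusion is in the lower band, the difference will be about fivefold. I should report these figures as fluorescent fusion per mg, use the blot for total accumulation, and confirm by in-gel fluorescence that only the lower band glows.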